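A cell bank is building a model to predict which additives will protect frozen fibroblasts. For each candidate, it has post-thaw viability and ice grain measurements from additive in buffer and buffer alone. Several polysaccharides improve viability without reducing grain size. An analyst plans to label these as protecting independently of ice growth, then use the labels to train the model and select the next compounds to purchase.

1. Are these labels ready for training?

No. An additive that is inactive in buffer may inhibit recrystallization among cells, so the model could learn incorrect mechanisms.

2. What should be measured first?

Measure grains for fibroblasts with and without each additive at matched banking density, alongside both cell-free solutions. Within each pair, divide the additive value by its control.

3. What would change a label?

A fibroblast ratio clearly below both one and the cell-free ratio warrants "inhibits with cells," without proving why they survive. How often this happens is unknown, so check each candidate.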